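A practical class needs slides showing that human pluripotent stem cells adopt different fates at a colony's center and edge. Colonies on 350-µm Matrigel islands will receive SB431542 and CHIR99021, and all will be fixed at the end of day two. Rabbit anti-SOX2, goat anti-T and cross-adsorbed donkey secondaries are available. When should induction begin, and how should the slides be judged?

Confusion between the stains is unlikely, since the primaries come from different hosts and the secondaries are cross-adsorbed.

A subtler issue is judging success by markers. They exaggerate it whenever the desired product needs a further step that can fail independently. Under this induction, that step is usually the growth of a central protrusion on day three. Islands induced when full mostly become domes, despite correct staining, so anyone wanting protrusions starts when they are at least half covered but still have gaps.

These colonies, however, have no further step to complete. The arrangement of fates is itself the product, and confinement usually produces it even in dense colonies. Grow even discs in the ordinary way, apply 10 µM SB431542 and 3 µM CHIR99021 with a daily change, and choose slides showing a SOX2-positive center inside a T-positive edge.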